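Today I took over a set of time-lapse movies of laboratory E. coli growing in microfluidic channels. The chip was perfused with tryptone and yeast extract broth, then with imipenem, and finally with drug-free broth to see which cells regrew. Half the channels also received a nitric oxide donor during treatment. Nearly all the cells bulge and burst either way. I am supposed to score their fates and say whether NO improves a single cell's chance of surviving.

Movies like these come from cells continuously supplied with rich nutrients. NO can inhibit their oxidases while fermentation or other electron acceptors apparently preserve the proton motive force that killing needs. Scoring more cells cannot uncover protection that the feed conceals.

I need another run at the same donor dose, with exponential cells grown and perfused in minimal salts containing 0.4% glucose, beside broth lanes at matched flow and loading. Both feeds get untreated, donor, drug and combined lanes. Roughly 50 µM CCCP, with and without drug, is my uncoupler control. Neither CCCP nor donor should kill alone, while imipenem must kill well in both feeds.

I will score the fraction that regrows and take log10(combined fraction / drug-only fraction). Companion cultures get 1 µM DiSC3(5) after 15 minutes of NO, in amino acid or glucose buffer to match, with untreated and depolarized references. A brighter suspension means greater depolarization.

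Larger shifts and better rescue in glucose would indicate medium-dependent tolerance. The mechanism is tentative, so I will also track elongation for growth arrest.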